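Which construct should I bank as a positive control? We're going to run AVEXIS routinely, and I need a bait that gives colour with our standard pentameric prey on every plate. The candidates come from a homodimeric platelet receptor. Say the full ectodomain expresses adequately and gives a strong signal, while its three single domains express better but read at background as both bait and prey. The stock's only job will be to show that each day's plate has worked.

Bank the full ectodomain and leave the single domains out. You need a reagent that gives colour in this assay, and you would have measured exactly that.

Blank fragments need more attention when someone uses them to decide where a partner binds. An isolated domain of a homodimeric receptor can be negative both ways on the plate and still bind with near-intact affinity when immobilised for surface plasmon resonance. Your stock only has to show that a plate worked, though. A domain that bound perfectly on a chip would still be useless in your control well, so there is no reason to run one.

Prepare and use the control in the ordinary way.

1. Express a batch of biotinylated ectodomain large enough for the planned screens, so that the same material goes on every plate.
2. Dialyse away free biotin, which would otherwise compete for the streptavidin.
3. Titrate the bait by ELISA against its tag, and choose a dilution that saturates the wells.
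4. Normalise the pentameric prey by its beta-lactamase activity to the level you use for screening.
5. Aliquot the reagents, label them with batch and working dilution, and store them as you do your other baits and preys.
6. On each plate, capture the ectodomain in the positive wells and tag-only bait in the negative wells. Add the standard prey to both.
7. Incubate, wash and develop with nitrocefin alongside the test wells, then read absorbance at 485 nm after your usual interval.
8. Accept the plate when the positive wells are clearly coloured and the negatives stay at background. Repeat it if either control fails.

In the reagent inventory, enter the three domains as "binding not detected in the plate assay" and list the full ectodomain as the lab's positive control bait.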